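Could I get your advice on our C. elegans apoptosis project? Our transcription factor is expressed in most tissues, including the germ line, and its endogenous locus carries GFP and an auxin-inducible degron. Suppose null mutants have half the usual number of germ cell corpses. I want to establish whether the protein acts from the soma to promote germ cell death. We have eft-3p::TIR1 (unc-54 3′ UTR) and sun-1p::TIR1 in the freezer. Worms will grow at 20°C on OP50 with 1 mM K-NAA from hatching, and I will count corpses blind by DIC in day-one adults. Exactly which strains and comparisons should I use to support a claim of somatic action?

Tissue-specific degradation locates a protein's action when depletion is effective, stays within the intended tissue, and affects a readout that measures the process being claimed. The endogenous degron and continuous K-NAA make effective depletion plausible. Confinement matters more, because a phenotype with eft-3p::TIR1 supports somatic action only if the germline protein survives.

That driver is normally used as somatic, but eft-3 is a broadly active gene, and the unc-54 3′ UTR does not guarantee germline silence. Unwanted germline degradation is therefore a risk, though results on it differ between labs, and the GFP tag allows it to be checked directly in pachytene nuclei. The sun-1p driver supplies the complementary test: normal corpse numbers despite loss of germline GFP would argue against a germline requirement.

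Corpse number, meanwhile, reflects both the rate of death and the time each corpse persists. Germ cell corpses are engulfed by somatic sheath cells, so faster clearance after somatic depletion could halve the count without changing death at all. This bears directly on the claim. A reduction that persists when engulfment is impaired by ced-1 loss would largely exclude it.

Effects of K-NAA itself are covered by treating the tagged strain without TIR1, and auxin-independent degradation is revealed by comparing untreated strains. Wild type and the null define the range and show whether the tag is harmless. Staging from L4 handles modest developmental delay, and blind DIC scoring is appropriate. Somatic action could still be indirect, for example through oocyte production, but the claim does not require directness.

Compare degron alone, degron with eft-3p::TIR1 and degron with sun-1p::TIR1, each with and without K-NAA, alongside wild type and null. Claim somatic action if only eft-3p depletion lowers counts towards the null. Take two precautions: confirm that germline GFP persists with eft-3p and disappears with sun-1p, and confirm the eft-3p reduction in a ced-1 mutant background. I would be fairly confident in that combined result.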